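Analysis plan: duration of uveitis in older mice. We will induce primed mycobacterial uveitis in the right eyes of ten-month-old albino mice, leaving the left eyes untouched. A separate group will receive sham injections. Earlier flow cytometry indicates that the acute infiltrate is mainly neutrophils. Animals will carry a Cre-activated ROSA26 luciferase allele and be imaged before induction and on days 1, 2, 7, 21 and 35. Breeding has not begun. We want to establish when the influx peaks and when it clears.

**1. Driver.** We will use LysM-Cre. Although S100A8-Cre is nominally more specific for neutrophils, it can give no reliable difference between eyes in living mice with a heavy infiltrate. Glowing skin may hide the ocular signal, though the cause is unproven. Normalization cannot restore missing contrast, so this choice matters most.

**2. Pilot.** The driver ranking rests on limited evidence. We will first take a few mice through steps 3 to 7, proceeding only if their scores exceed baseline and sham values and follow the flow cytometry time course.

**3. Eligibility.** We will exclude mice whose baseline ocular signal lies more than two standard deviations from their genotype's mean.

**4. Acquisition.** Luciferin from a single aliquoted batch will be injected ten minutes before imaging. Pupils will be dilated with phenylephrine, and ears and snout covered. We will average three or four exposures, initially three minutes each and adjusted for brightness, allowing for roughly 15–20% variation between repeats.

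**5. Score.** Flux will be measured over both eyes and the fur on top of the head. For every mouse and session, D = (right eye flux − left eye flux) / fur flux. We will not use raw change from baseline, because the whole head can brighten severalfold between visits.

**6. Confirmation.** Optical coherence tomography will verify uveitis. Flow cytometry in companion mice will supply the neutrophil fraction, since LysM also reports other myeloid cells.

**7. Absent contrast.** If diseased eyes do not stand out, we will image the globes after excision and removal of periocular tissue. A difference seen only then will suggest masking.

**8. Reporting.** We will plot D by day, identifying its maximum and its return to the sham range. D will be described as a relative myeloid signal, uncalibrated to cell counts, that includes both intraocular and periocular inflammation.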